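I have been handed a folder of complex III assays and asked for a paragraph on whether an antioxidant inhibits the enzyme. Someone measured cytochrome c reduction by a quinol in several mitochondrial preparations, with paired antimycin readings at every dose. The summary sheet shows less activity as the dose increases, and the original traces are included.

I need to know which half of the subtraction changed. An antioxidant can transfer electrons outside the enzyme, perhaps faster when the enzyme is blocked, so even paired blanks can create apparent inhibition. I'll plot the total rate, the antimycin rate and their difference in the same units, then estimate changes from each preparation's vehicle with confidence intervals. If the total drops over a stable blank, inhibition is supported. If the total clearly holds while the blank rises, my paragraph will attribute the loss to background and say that inhibition remains undemonstrated.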